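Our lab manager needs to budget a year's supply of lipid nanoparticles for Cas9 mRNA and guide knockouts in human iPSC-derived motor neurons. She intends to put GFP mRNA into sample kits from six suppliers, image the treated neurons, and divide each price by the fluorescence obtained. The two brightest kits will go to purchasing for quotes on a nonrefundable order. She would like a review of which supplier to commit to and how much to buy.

The order should wait for editing data. The lab is paying for edited neurons, and price per unit of fluorescence may point to the wrong supplier. In cultured neurons made from human stem cells, one formulation can outshine another severalfold with GFP and still edit less than half as well. Requesting quotes for only the two brightest could exclude the best kit for a whole year. Nobody knows how often this happens, and faintness is no recommendation in itself, so the kits need a direct comparison.

I would revise the plan as follows.

1. Keep the imaging as a check that RNA gets in and that the cultures show no obvious damage. Eliminate no supplier for a weaker signal.
2. Prepare each kit with Cas9 mRNA and an identical chemically modified guide, mixed 1:1 by mass. Testing the dimmer kits with this cargo is the change that matters most.
3. Hold total RNA constant. A workable dose is 125 ng per 20,000 neurons in 100 µL. Three wells per kit makes eighteen treated wells.
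4. Collect every well two weeks after transfection, noting how well the cells survived, and sequence the target for insertions and deletions. Don't move this up to day four to suit purchasing. Edits are still accumulating then, and the figures would understate what the kits achieve.
5. Rank the kits with acceptable survival by their editing.
6. Confirm that the leader stays ahead using newly prepared particles and a separate batch of motor neurons.

For the quantity, multiply the year's planned wells by the RNA dose tested, then divide by the amount of RNA one kit can package. Commit the money to the supplier whose editing holds up in the repeat. If that is also the brightest kit, buy it for this cargo and these cells.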